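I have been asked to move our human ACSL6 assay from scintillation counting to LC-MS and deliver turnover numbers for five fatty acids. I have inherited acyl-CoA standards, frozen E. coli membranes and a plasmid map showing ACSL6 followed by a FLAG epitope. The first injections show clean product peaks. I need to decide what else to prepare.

That epitope worries me. C-terminal additions can make ACSL6 around tenfold slower than N-terminal ones while leaving plenty of product to detect. LC-MS would faithfully measure the impaired enzyme, and published numbers from similar fusions cannot reassure me.

I will build full-length, N-terminally His-tagged ACSL6 ending at its natural last residue. Since reports conflict and FLAG might be tolerated, I will compare both constructs with untagged enzyme, expressed separately. I will normalize vector-subtracted rates using one ACSL6 antibody and deliver the untagged numbers if they diverge.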